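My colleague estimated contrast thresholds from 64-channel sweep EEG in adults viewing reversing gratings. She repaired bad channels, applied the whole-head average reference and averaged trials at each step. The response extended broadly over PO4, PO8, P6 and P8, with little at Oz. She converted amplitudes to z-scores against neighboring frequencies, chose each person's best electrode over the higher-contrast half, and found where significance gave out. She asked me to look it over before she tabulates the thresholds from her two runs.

Her reference is appropriate, and she can go ahead. The whole-head average can cost sensitivity when a grating response is concentrated at Oz and sits in background activity shared with adjacent electrodes. In that case, subtracting the mean of Oz, O1, O2, POz and Iz works as a Laplacian and can remove proportionally more noise than signal.

Her response, however, is broad and lies over the right posterior scalp. There is no compact Oz peak for that cluster to isolate. Moving a small cluster to the right would offer no clear benefit either, because those neighboring electrodes share the response and would subtract much of it.

She should keep the average reference and her electrode selection. Reading from high contrast to low, she can record the last nonsignificant step for which at least three of the preceding four exceed z = 2.33. The table should include failed estimates and ICC(3,1) between the two runs, and label the values as EEG thresholds, since she has not tested them against behavior.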